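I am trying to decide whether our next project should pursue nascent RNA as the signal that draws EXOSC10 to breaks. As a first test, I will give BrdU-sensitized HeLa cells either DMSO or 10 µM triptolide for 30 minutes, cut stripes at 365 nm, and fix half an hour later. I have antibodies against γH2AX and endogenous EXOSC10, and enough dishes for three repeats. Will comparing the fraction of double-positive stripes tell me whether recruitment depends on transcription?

It will only if your control shows stripes, and with DMSO alone EXOSC10 stays largely nucleolar. Both arms could look negative, concealing a real dependence.

Make the control vehicle plus 40 nM actinomycin D, started one hour before cutting, to free EXOSC10 into the nucleoplasm. Give the triptolide arm the same pretreatment, and confirm comparable release in unirradiated cells. At this concentration actinomycin D mainly inhibits RNA polymerase I. A micromolar dose would also block polymerase II and impair recruitment in your control, erasing the contrast you need.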